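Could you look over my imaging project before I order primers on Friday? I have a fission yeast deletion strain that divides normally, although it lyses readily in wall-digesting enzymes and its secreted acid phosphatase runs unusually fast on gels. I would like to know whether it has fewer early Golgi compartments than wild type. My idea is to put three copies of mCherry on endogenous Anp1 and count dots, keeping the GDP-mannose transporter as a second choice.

Your strain's fragile wall and fast-running phosphatase suggest underglycosylation, so I would drop both candidates. Anp1 helps build mannan, and the transporter supplies its substrate. A tag that wild type tolerates could overburden that pathway in your mutant, however well it divides. If recycling is faulty, Anp1 could also leave intact cisternae, making you undercount them.

1. Look for an early Golgi protein unrelated to mannosylation, ideally one already tagged in this strain.
2. Transform mutant and wild type together, including a control locus known to accept tags. If only the candidate fails, and only in the mutant, change candidates. Distrust rare survivors, which may carry suppressors or shortened tags.
3. Establish its compartment by colocalization with Anp1 in wild type.
4. In both strains, compare it with a late Golgi marker and measure whole-cell and punctate fluorescence before counting.
5. Restore the deleted gene and check that any difference disappears.

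The tagging concern rests on limited evidence from budding yeast. Step 2 will indicate whether your chosen fusion is affected.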